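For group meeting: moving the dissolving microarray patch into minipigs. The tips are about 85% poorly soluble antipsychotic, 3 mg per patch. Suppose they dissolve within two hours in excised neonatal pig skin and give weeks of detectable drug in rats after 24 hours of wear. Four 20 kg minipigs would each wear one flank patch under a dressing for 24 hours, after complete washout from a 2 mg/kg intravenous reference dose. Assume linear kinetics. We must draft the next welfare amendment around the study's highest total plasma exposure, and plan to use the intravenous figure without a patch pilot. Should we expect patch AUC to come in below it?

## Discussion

The intravenous dose is 2 mg/kg in a 20 kg animal, so 40 mg reaches the circulation. A patch contains 3 mg, or slightly less drug if that figure describes total tip mass. With linear kinetics, AUC is the absorbed dose divided by clearance, and each pig serves as its own reference. Even complete absorption therefore gives 3/40, or 7.5%, of the intravenous AUC.

Where could the patch dose go? Some may stay on the backing or dressing, and some may be shed with the epidermis. Flank skin in these animals may admit the tips less well than neonatal skin. All of those lower exposure. What does enter will probably remain as poorly soluble particles after the tips dissolve, so absorption could continue for weeks after removal. That would explain the rat profile, but a longer tail only spreads the same limited mass over more time. Rats also receive far more per kilogram from a given patch.

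Could the reference come out misleadingly low? A poorly soluble drug can stick to infusion tubing, and sparse early sampling can miss part of the curve. However, more than nine tenths of the intravenous exposure would have to go missing to reverse the ranking, which is implausible with a competent formulation. Bypassing first-pass metabolism gives the patch no advantage over a vein, complete washout removes carryover, and your linearity assumption excludes saturated clearance.

Yes, expect patch AUC to be well below the intravenous value, at most about 7.5% of it and probably less. I am very confident under the stated assumptions. Draft the amendment around the intravenous figure, with no patch pilot needed for that purpose.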